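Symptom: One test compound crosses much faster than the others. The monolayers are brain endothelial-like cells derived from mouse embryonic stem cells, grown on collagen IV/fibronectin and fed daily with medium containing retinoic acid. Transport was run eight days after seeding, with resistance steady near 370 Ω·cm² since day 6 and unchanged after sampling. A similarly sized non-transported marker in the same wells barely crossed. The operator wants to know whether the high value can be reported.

**Possible cause:** Inflated permeability is a concern when these mouse cells are assayed two or three days after seeding, as human stem-cell models often are. Their junctions need about a week to tighten, and until then compounds can slip between cells.

**Check:** Compare the assay date with the resistance record. This run took place on day 8, on an established plateau, so the monolayers had matured. The low marker flux and unchanged final resistance agree with that.

**Action:** Accept the run and analyze it normally. There is no reason to culture for longer or change the coating.

1. Find the slope, dQ/dt, over the linear part of the plot of receiver amount against time.
2. Divide by insert area and starting donor concentration to get Papp.
3. Correct with the cell-free insert, using 1/Pe = 1/Papp − 1/Pblank.
4. Report Pe together with the marker value, culture day and resistance.

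**Interpretation:** The compound really does cross this model faster. Because the cells have mixed endothelial and epithelial traits, any claim about brain entry still needs confirmation in vivo.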